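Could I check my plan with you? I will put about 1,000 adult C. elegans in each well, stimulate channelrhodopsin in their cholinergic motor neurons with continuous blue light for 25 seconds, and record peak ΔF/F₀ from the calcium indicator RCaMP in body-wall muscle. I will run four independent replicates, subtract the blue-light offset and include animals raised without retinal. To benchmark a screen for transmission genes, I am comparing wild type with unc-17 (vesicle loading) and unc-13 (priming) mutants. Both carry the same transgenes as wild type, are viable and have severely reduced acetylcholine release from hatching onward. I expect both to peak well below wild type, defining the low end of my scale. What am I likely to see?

Your expectation needs muscle ΔF/F₀ to fall in step with acetylcholine release, so it helps to follow the signal from light to muscle. Blue light can produce an optical offset and provoke the worms' own light response, but your subtraction and no-retinal animals address those. Matching transgenes and averaging about 1,000 animals over four replicates should make the comparison reproducible.

The mutations, though, do more than reduce release during your stimulus. These muscles have been short of cholinergic input since hatching, and chronically underdriven muscle tends to compensate by becoming more responsive. RCaMP reports the result after receptors, voltage-gated calcium channels and muscle action potentials have amplified whatever transmitter arrives. Since both mutants are viable, some release remains for that machinery to amplify.

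Would your stimulus expose the deficit anyway? A single brief pulse measured electrically should. But 25 seconds of continuous drive gives weak release time to build up muscle calcium, while the wild-type response can level off as synapses depress and the muscle or indicator approaches its ceiling. Taking the peak therefore compresses the very difference you want. Cholinergic motor neurons also drive the GABAergic neurons that inhibit muscle, so the mutants may lose some braking along with excitation.

Then there is the denominator. Less tonic input may lower resting calcium and hence F₀, making the same fluorescence rise a larger ΔF/F₀. Neither offset subtraction nor the no-retinal control removes that effect or the compensation. Using two mutants doesn't protect you either, because both share the same lifelong shortage.

Sufficiently severe loss of release could still overwhelm all this, particularly in unc-13, so the outcome will depend on the alleles. On balance, however, I expect substantial responses, with peaks near or even above wild type, possibly with a slower rise, rather than a dependable low end.

I would not fix the scale on these mutants yet. Run the three strains as a pilot, examining raw F₀ and the full time course alongside the peak, and use the no-retinal animals as your floor. Let the mutants show you what a transmission defect looks like in this assay, and score the screen for departures from wild type in either direction.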